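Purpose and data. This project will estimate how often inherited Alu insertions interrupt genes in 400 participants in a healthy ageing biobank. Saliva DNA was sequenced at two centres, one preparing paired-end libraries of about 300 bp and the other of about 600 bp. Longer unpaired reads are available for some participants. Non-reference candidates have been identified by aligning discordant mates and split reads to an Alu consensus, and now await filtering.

Filtering will depend on evidence type. Calls supported solely by pairs must lie more than one fragment length from reference Alus, using each library's upper percentile, because outlying fragments create artifacts beyond any small margin. Uniquely anchored long split reads are independent of fragment length, so their calls are exempt.

All calls must also lie over 200 bp from 7SLRNA annotations. These Alu-like loci are missing from an Alu-only mask and could inflate our gene disruption count.

Support for the exact margins is limited, so we will check for excess calls just outside them.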